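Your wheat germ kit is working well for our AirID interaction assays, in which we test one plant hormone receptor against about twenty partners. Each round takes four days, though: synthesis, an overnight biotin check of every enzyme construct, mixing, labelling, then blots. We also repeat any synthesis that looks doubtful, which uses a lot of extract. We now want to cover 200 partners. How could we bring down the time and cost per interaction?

Put AirID on the receptor only, and read the interactions in plates instead of on blots. You then have one enzyme construct to validate, and the 200 partners need only a small tag such as FLAG. Make enough receptor for the whole screen, check it once against a known partner, and store single-use aliquots at −80 °C after confirming that activity survives a thaw.

That replaces the overnight biotin check. If you have been judging syntheses by self-labelling, you may be repeating good ones, since fusions can become labelled but unfused AirID generally shows no band even when active. Check any free AirID control once on an AviTag protein instead.

Make partner templates by PCR to avoid cloning, and translate overnight in 96-well plates at the smallest volume your kit supports reliably. Replace repeats of doubtful syntheses with an anti-FLAG dot blot of 1 µL from each well. Screen everything anyway, then remake only those partners that were both poorly expressed and negative, recording them as untested until then.

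The next morning, mix a few microlitres each of crude receptor and partner under your current labelling conditions, with and without hormone. Detect biotinylated partner by AlphaScreen in 384-well plates, using streptavidin donor and anti-FLAG acceptor beads. Keep biotin around 0.5 µM during labelling and dilute before detection, because free biotin competes for the beads. Self-biotinylated receptor bound to a partner can also give signal, which is acceptable for a first pass. Duplicates come to 800 wells, or three plates with controls, and should take about two days once templates are ready.

Without an Alpha reader, use anti-FLAG capture plates and streptavidin-HRP, which takes longer but washes away free biotin. If you must stay with blots and expect few hits, test pools of four or five differently sized partners and split the positives, accepting that weak interactions may be missed.

Try the new format on your existing twenty partners first, to set the threshold and see how little extract you can use. Include a known binder and a nonbinder on every plate, and save the blots for confirming hits against an unrelated AirID fusion.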